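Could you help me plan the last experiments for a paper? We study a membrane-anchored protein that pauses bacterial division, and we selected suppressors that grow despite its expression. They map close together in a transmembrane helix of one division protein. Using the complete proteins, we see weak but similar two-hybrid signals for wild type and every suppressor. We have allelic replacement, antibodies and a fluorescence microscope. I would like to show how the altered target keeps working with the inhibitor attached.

First establish whether it is attached. Substitutions like yours can nearly eliminate recruitment while leaving full-length two-hybrid colour unchanged. Evidence for this is limited and the cause is unknown, but you can check it directly. The first three steps matter most.

1. Replace the native gene with each allele, leaving no wild-type target to attract inhibitor. Image fluorescent inhibitor with an independent division marker, and score the percentage of marked rings containing it. Use your antibodies to verify that the fusion is intact and similarly abundant. Should it turn over too quickly, remove the responsible protease from all strains, including the control.

2. Map the targeting segment by truncating the inhibitor and exchanging domains with a protein of matching topology. Choose by localization, and record division arrest separately. A membrane segment that localizes faintly and inhibits nothing can be the right probe. If no stable piece localizes, the segment assays do not apply.

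3. Run the two-hybrid assay again, testing both segment and complete inhibitor against every target version. The segment may expose a defect that the complete protein hides.

4. Co-immunoprecipitate segment and target from your own organism. Express mutant recovery relative to wild type across biological replicates. Split fluorescent protein complementation can add where they meet.

5. Deplete the target, which should disperse the inhibitor, and separately another complex member, which should not. Mutate the inhibitor's proposed contact face, expecting it to lose both localization and activity. Use structure predictions only as support.

6. Compare cell lengths in the absence of inhibitor, since hyperactive mutants usually divide short.

If localization disappears, segment binding drops and length is normal, report resistance through impaired recruitment. If the inhibitor still arrives or the cells are short, pursue tolerance or activation. Neither outcome explains how the inhibitor blocks the wild-type target.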